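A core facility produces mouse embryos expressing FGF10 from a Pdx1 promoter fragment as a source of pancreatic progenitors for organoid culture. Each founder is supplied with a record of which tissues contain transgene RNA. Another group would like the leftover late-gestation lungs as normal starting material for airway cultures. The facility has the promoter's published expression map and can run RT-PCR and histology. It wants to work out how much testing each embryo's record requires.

Begin with what produces a late RNA signal. Suppose a bud contains N₀ cells using the promoter, which multiply at rate g and switch it off at rate s. In a simple model, their number after time t is N₀ exp[(g − s)t]. When s exceeds g, expression fades and the published map shows nothing. This fits normal lung, where PDX1 is faint around E12.5 and undetectable by about E14.5.

Now let those cells secrete a progenitor-maintaining factor. If it raises g or lowers s enough, the population grows. The ordinary map then no longer predicts expression. This explanation is inferred, and missing repressor elements may contribute, but with Pdx1-driven FGF10 the working expectation is malformed lungs in about half of founders. These lungs should not be supplied as normal.

The model needs both responsive tissue and some starting cells. Hence, list related organs with the receptor or a relevant knockout phenotype, and examine their buds for weak PDX1. Since the outcome can be lethal at birth, collect beforehand and retain those organs from every founder, looking for large lobes with widely separated tips.

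Next consider location. If k of five lobes are affected, one randomly chosen lobe reveals the problem with probability k/5. Because k can be one, that chance can be just 20%. The largest gain therefore comes from testing and recording all five separately. Producing cells also cluster within lobes, and their protein spreads, so pair transgene-specific RT-PCR with in situ hybridization at several levels. Any carrier lobe may have been exposed earlier, which makes nontransgenic littermates the proper negatives and the proper airway donors.

Lastly, independent insertions should seldom disturb the same organ by accident, whereas a construct effect of frequency p appears among n founders with probability 1 − (1 − p)^n. Keep a running count, since one half is a thinly supported figure for visible defects, and co-stain for FGF10 and PDX1 to check the predicted persistence.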